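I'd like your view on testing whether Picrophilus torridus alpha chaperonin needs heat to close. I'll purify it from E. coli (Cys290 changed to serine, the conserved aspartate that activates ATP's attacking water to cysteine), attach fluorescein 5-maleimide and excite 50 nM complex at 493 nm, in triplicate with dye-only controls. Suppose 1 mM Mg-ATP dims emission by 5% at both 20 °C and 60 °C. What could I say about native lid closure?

Equal dimming at both temperatures sounds like closure without heat, but I'm stuck on the aspartate you replaced. It activates the attacking water, so your labelled mutant should bind ATP yet barely hydrolyse it, and group II chaperonins normally need hydrolysis to close fully. The dye also sits at the nucleotide pocket, where binding alone could easily dim it by 5%. Dye-only controls wouldn't reveal that.

I'd restore the aspartate, label near the lid, confirm ATPase activity, and compare ATP with ADP and AMP-PNP at both temperatures, checking closure by protease protection or electron microscopy.

Your result would probably reflect ATP binding, and couldn't tell you whether native closure needs heat.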